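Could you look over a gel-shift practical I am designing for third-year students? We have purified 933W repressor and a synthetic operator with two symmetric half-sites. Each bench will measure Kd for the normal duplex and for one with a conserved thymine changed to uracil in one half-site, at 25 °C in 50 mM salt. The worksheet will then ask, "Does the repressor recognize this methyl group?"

Give every bench two more duplexes to titrate together, one with C:G and one with 5-methyl-C:G at the chosen position. Like your original pair, they differ by a single methyl, but they can give a very different answer.

At one conserved position in this operator, uracil weakens binding only slightly, which would lead students to write "no." Yet C:G there weakens binding more than fivefold, and methylating that cytosine restores full affinity. Have them calculate Kd(U)/Kd(T) and Kd(C)/Kd(5-methyl-C). A second ratio clearly above one reveals methyl sensitivity. It does not prove that the protein touches the group, because stacking and DNA shape also respond to methyls.

If you have another session, DNase I footprinting makes a workable demonstration. Digest the thymine, uracil and methylcytosine duplexes, each labeled at one end of one strand, with no repressor and with a saturating amount. At that position, binding makes the uracil half-site extremely easy to cut while the other half stays protected.

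Award full marks for saying that an unchanged uracil Kd alone leaves your worksheet question open.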